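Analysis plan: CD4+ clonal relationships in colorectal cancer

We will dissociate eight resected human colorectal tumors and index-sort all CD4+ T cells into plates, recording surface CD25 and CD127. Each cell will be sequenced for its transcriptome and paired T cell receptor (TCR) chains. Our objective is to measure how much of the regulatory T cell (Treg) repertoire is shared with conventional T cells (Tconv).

We will analyze CD25-negative, CD25+CD127-low and CD25+CD127+ cells separately. Blood conventions assign the last group to Tconv, but in breast tumors it can resemble activated Tregs and share many of their clones. Pooling can therefore score sharing between Treg-like cells as sharing between lineages.

That evidence is limited and may not extend to colorectal cancer, so each tumor will be checked. FOXP3, CCR8, LAYN and CTLA4 expression near Treg levels and above CD25-negative levels will support a Treg-like identity for double-positive cells. High CD40LG, TCF7 and ANXA1 without that program will support a conventional identity. We will also flag CD25+CD127-low cells with little FOXP3 and high CXCL13, PDCD1 and IFNG as uncertain.

For each patient, we will report all three pairwise Morisita–Horn similarities, the clones common to all three groups, and the summed within-Treg frequency of clones shared with each other group. Lopsided sharing will be compared with measured sort impurity. Pooling will serve only as a sensitivity analysis, and we will infer no direction of conversion.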